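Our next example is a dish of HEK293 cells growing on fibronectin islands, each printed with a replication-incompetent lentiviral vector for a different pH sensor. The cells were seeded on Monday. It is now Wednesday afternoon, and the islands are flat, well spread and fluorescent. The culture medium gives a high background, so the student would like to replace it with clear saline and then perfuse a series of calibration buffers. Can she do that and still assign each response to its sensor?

Yes, she can. Washing is a concern at seeding, when rinsing the dried print or newly attached cells may carry vector or cells onto neighbouring islands. But notice that her cells have been growing for two days. This is an established array, and it tolerates medium exchange and perfusion. She should draw off the medium, gently add warm saline, record a baseline and run her buffers as usual. She can then read each island's identity from the print map and plot its fluorescence against pH.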